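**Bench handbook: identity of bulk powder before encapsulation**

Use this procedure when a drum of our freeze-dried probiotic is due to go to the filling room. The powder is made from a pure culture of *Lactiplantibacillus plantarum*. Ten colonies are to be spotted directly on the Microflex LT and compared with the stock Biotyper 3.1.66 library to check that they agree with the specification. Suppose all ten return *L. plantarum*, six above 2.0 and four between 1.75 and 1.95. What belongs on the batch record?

Each result arises from comparing a colony's protein spectrum with stored spectra, and the score expresses how closely the nearest one fits. On this system, some supplement isolates of *Lacticaseibacillus rhamnosus* land nearest to *L. zeae*, at 1.700–1.999, and need PCR to name them. This powder is made from *L. plantarum* alone and reads as *L. plantarum*, so neither of those species is involved and the ordinary reading applies.

1. Compare each top match with the specification, because the purpose of the test is to establish that the drum holds the intended organism. Here all ten agree.
2. Accept the four lower scores along with the six higher ones. For supplement isolates, calls in this range almost always hold when the species named is neither *L. zeae* nor *L. casei*.
3. Copy the names and scores onto the batch record, so that the decision can be traced to its readings.
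4. Enter "*Lactiplantibacillus plantarum*, identity conforms" and sign off the drum's identity check, since the requirement has been met.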